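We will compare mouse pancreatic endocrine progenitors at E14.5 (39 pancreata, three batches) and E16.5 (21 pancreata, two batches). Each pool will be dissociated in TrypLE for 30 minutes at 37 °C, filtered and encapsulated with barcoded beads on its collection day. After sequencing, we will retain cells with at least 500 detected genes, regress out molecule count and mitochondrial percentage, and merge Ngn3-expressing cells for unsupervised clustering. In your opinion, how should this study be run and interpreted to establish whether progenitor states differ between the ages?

Let's start with what we get to compare. Each run contains one age, but we have three independent pools at E14.5 and two at E16.5. For run variation to imitate development, it would have to move both later batches together, beyond the spread among the earlier three. A change of bead lot or protocol aligned with age could do that, but ordinary variation is unlikely to create a coherent endocrine programme. We can hold reagents constant, interleave collections and sequence libraries together. Other cell types provide a check: they mature too, but an identical shift in all of them would look technical.

Next we count progenitors. If we recover roughly 5,000 cells per batch and 3–10% express Ngn3, we have 150–500 per batch. A state comprising a fifth of them gives 30–100 cells, enough to recognise, whereas a 1% state is out of reach. Dropout will lose some cells with low Ngn3, and regression cannot restore them, so we should repeat the selection at matched depth and check neighbouring endocrine cells.

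Thirty minutes at 37 °C is long enough to induce Fos, Jun and heat-shock transcripts, but short against the many hours of endocrine differentiation. Both ages get the same treatment, so we can flag clusters defined by stress genes without distrusting the rest.

We can therefore run the study essentially as planned. We cluster the merged cells without regressing out batch, since that would also remove age, and then compare cluster proportions and summed expression per batch. Comparing cells at matched positions along the path from Sox9 through Ngn3 to Fev separates a changed mixture of shared states from a change within a state. Differences that recur in both E16.5 batches against all three E14.5 batches, and involve developmental genes, should be read as age differences, with key markers confirmed in tissue sections.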